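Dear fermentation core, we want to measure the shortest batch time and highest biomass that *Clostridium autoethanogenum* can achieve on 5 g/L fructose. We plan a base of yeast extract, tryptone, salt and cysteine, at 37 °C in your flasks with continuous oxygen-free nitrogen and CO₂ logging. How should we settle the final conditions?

Air is the usual fear with a strict anaerobe, but continuous oxygen-free gassing covers that. I'm more concerned that you want peak performance from food of unknown composition. Growth shows only that minimum needs are met, and one scarce component can still set the ceiling. Nematode larvae, for instance, mature on heat-killed bacteria yet can arrest after a modest dilution, probably because heating leaves some nutrient barely sufficient.

Your equivalent is the trace metal in yeast extract and tryptone. If it runs out, you'll report the strain as slower and less productive than it is.

Its relative *C. ljungdahlii* is iron-limited in this kind of medium despite finishing its fructose, and 20 µM iron(II) roughly halves its batch time. For your strain that is a suspicion, so let's test 0, 5, 10 and 20 µM from one preculture (20 µM is 5.6 mg/L iron(II) sulfate heptahydrate). If iron is limiting, the CO₂ rate should plateau with sugar remaining, and higher doses should delay or remove the plateau. We'll measure time and biomass at a dose where the rate climbs until the fructose runs out.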